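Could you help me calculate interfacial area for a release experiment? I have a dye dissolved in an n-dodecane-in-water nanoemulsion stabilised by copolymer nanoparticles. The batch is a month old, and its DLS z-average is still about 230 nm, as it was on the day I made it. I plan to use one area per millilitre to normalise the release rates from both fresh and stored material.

Check the size distributions before assuming equal areas. A z-average can stay flat for weeks while these droplets coarsen, because DLS measures all sizes together.

Run fresh and stored material, in replicate, by analytical centrifugation, which separates sizes before detection. Overlay the volume-weighted cumulative curves and compare their widths especially, along with their means and any second population. See whether DLS polydispersity rose too. If the changes exceed replicate scatter, estimate each sample's area separately by summing 6V/d over the size classes, where V is the oil volume at diameter d.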